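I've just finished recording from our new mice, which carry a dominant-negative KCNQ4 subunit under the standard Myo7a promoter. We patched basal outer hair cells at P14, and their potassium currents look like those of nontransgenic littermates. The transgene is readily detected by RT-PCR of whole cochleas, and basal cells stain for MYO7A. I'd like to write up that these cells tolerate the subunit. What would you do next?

You would be reporting tolerance in cells that probably never made the subunit. That promoter mirrors only canonical Myo7a, with strong activity in inner hair cells, little in apical outer hair cells and essentially none where you patched. Inner hair cells could explain your RT-PCR, while basal MYO7A likely comes from an alternative start.

Switch promoters. Put a tagged subunit after CAG and a floxed stop, follow it with polyA, and activate it with Atoh1-Cre. Demonstrate the tag in basal outer hair cells at P14, then repeat your recordings.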